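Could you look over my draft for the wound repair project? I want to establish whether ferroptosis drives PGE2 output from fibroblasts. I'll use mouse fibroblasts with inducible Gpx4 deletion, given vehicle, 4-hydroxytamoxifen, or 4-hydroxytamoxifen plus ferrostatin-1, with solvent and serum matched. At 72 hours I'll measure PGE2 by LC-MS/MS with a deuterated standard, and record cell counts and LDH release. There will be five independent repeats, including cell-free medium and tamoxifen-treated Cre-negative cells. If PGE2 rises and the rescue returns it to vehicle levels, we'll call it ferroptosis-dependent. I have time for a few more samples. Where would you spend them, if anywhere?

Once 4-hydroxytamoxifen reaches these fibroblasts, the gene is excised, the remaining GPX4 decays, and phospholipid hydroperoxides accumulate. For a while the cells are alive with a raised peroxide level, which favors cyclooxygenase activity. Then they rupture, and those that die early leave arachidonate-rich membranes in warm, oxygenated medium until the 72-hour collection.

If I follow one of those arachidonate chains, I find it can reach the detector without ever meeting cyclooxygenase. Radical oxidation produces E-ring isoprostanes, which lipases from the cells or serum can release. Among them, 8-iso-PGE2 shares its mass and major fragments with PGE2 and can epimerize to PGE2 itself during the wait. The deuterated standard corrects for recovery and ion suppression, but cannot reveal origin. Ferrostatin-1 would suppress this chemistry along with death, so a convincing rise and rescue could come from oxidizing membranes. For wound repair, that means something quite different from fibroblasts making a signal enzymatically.

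But would the rescue establish dependence even if every molecule were made enzymatically? Cyclooxygenase needs some peroxide in healthy cells too, and ferrostatin-1 limits lipid peroxide formation. It might therefore lower PGE2 output in cells that were never going to die. Suppose induction tripled output by a route unrelated to ferroptosis, while the drug cut output to a third in any cell. The rescued wells would match vehicle exactly and pass your test, with the threefold effect of induction still intact. That is only a risk, but none of your arms could expose it, and it bears on the very claim you intend to make.

I would spend the samples on uninduced cells given ferrostatin-1 alone in all five repeats, at the rescue concentration for the same 72 hours. Compare the fold rise on induction with and without the drug, testing the interaction on log concentrations. Call the rise blocked only if the ratio with ferrostatin-1 is near one and clearly below the ratio without it. Beforehand, inject an 8-iso-PGE2 standard to confirm that it separates from PGE2.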